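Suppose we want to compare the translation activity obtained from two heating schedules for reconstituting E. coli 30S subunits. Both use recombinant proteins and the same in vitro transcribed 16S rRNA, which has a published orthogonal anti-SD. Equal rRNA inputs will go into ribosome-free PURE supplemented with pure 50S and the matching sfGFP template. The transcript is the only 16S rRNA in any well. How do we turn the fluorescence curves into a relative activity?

The usual approach is to subtract background and attribute the remaining fluorescence to the engineered subunits. Its weakness appears when wild-type 30S subunits share the reaction. Depending on the lab, they translate orthogonal reporters in PURE at anything from undetectable levels to about 10% of normal expression, and their share then has to be measured. Writing out the sources of light shows whether that matters here.

**Step 1. List the contributions.** Once the lag for transcription and sfGFP maturation has passed, and while output is proportional to subunit input, the fluorescence slope is

v = b + aE + cW.

Here b is background drift, E is the engineered rRNA input, and a is the activity obtained per unit of that input. W is the amount of wild-type 30S, and c is its activity on this reporter.

**Step 2. Insert what the wells contain.** Every 30S subunit needs a 16S rRNA, and the engineered transcript is the only one present. Hence W = 0. The term cW vanishes however large c would have been, leaving

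v = b + aE.

**Step 3. Interpret the remainder.** A 50S subunit cannot translate alone, so all new sfGFP comes through reconstituted small subunits. Whether they initiate by SD pairing or independently of it, the product reflects their activity, which is the quantity we want.

**Step 4. Remove background.** The ordinary blank without reconstituted particles has E = 0 and gives b. For schedules 1 and 2,

v₁ − b = a₁E and v₂ − b = a₂E.

**Step 5. Divide.** The rRNA inputs are equal, so E cancels:

a₁/a₂ = (v₁ − b)/(v₂ − b).

A ratio of two would mean that the first schedule yields twice as much translation activity from the same amount of RNA.

Use the published pair as planned, fit both slopes over the same linear interval, and choose the schedule with the larger blank-subtracted slope.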